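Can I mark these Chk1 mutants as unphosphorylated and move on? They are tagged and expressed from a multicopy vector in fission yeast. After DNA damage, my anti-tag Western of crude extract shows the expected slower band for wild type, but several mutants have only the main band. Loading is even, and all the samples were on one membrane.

The multicopy vector matters here, because it lowers the fraction of Chk1 that shifts. A weakly phosphorylated mutant can therefore look negative while wild type remains visible. Before scoring, immunoprecipitate through the tag from about 10 mg of extract protein, with and without damage, and probe parallel blots for phospho-S345 and the tag. A repeatable damage-induced phospho-band means yes, even if it is weak. If none appears, write "no detectable S345 phosphorylation," but only with recovery comparable to wild type, a responding wild type, and blank S345A and empty-vector controls.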